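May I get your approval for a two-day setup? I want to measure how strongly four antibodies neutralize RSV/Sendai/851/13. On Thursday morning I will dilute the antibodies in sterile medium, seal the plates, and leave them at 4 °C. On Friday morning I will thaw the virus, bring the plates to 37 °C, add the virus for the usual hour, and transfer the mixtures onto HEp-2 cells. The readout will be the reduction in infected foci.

Your schedule is fine. Refrigeration harms this isolate when the virus itself waits in suspension: a day at 4 °C takes away over half of its prefusion F signal and essentially all its infectivity. In your plan, the refrigerated wells contain only antibody and medium. The virus stays frozen until Friday and goes straight into warm plates, so it never undergoes that hold.

Make the dilutions on Thursday, store the sealed plates at 4 °C, and run the neutralization on Friday just as you describe.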